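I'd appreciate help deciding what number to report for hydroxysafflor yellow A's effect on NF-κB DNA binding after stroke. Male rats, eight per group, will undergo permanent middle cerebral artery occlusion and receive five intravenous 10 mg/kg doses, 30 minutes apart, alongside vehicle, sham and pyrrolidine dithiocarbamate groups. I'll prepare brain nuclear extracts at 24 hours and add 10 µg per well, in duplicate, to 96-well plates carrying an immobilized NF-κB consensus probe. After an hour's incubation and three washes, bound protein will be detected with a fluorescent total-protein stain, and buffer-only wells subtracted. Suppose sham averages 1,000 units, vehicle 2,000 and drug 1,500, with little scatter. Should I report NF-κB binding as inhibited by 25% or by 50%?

The two figures describe different things. The fall from 2,000 to 1,500 is 25% of the vehicle signal, and 50% of the stroke-induced rise above sham. The second would usually be the more informative, provided that the signal measured NF-κB.

Here, though, nothing in the detection step identifies NF-κB. A total-protein stain reports everything left in the well, and nuclear extract is rich in histones and other proteins that bind DNA regardless of sequence, attach to its ends or stick to the plate. Three washes will not remove them all. As a rough estimate, active NF-κB amounts to a nanogram or less in 10 µg of extract, whereas retention of just 1% of the other protein would leave 100 ng. Background is therefore likely to dominate.

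Buffer-only wells cannot correct for this because they contain no extract. Subtracting sham does not solve it either, since cell death, leukocyte entry and plasma leakage change the composition of an extract after stroke. A drug that reduced injury could lower the signal without acting on NF-κB binding. The same applies to pyrrolidine dithiocarbamate, so a fall in that group would not validate the assay, and little scatter shows only that the measurement is reproducible.

You can keep the animal design and the extracts. Detect bound protein with an anti-p65 antibody, include nonspecific competitor DNA, and confirm that excess free consensus oligonucleotide removes the signal while a mutated version does not. A gel shift with competition and a p65 supershift would also work. Then calculate 100 × (vehicle − drug)/(vehicle − sham) from the specific signal, and label it as inhibition of the stroke-induced increase.

**Report neither 25% nor 50% as inhibition of NF-κB binding.** These readings would show only that 25% less total protein was retained from drug-treated extracts than from vehicle extracts.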